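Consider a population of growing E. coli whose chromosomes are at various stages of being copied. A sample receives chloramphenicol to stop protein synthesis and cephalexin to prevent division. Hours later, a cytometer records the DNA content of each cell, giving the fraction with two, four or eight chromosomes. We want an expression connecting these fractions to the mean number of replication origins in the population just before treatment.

Equating the final mean with the starting origin number would count origins created after treatment as though they were already there.

Let O be mean origins at drug addition. Each later firing turns one origin into two, adding one. Let L be the mean number of these firings per cell. If division is blocked and all forks finish, every origin ends up on its own chromosome, so

M = Σ n·f(n) = O + L,

where f(n) is the fraction of cells with n chromosomes. Because L cannot be negative, M is an upper bound on O.

A cell that fires all four origins late ends with eight complete chromosomes. Sharp peaks therefore cannot reveal L, and waiting cannot reduce it.

The drug must keep L small. Chloramphenicol stops translation quickly but permits initiation for longer than rifampicin, potentially raising M by roughly a quarter. Therefore, measure M after about four hours in 300 µg/ml rifampicin plus 36 µg/ml cephalexin. Even then, L is not proven to be zero.

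Reports of the difference are mixed. Check yours by splitting a culture between the drugs, each with cephalexin, and calculating M(chloramphenicol)/M(rifampicin) − 1.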